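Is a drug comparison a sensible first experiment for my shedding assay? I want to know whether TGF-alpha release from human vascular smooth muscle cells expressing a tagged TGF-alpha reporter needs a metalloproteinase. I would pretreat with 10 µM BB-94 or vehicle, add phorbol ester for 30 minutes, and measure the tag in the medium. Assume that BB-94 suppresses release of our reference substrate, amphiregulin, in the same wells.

Yes, start with the inhibitor.

The case in which these drugs can mislead is slow, unstimulated FAS release from primary human vascular smooth muscle cells. Over 72 hours, BB-94 and GM6001 have little effect on it, although ADAM17 knockdown lowers it. A weak drug response there calls for knockdown before the enzyme is dismissed.

You share the cell type, but you are measuring a brief, phorbol-triggered burst from an established ADAM17 substrate, and your amphiregulin control shows that the drug works in that very assay. Inhibitors are the right first test for this job.

Run replicate wells with and without phorbol ester, each with drug or an equal amount of solvent. Subtract the corresponding unstimulated signal to get induced release, and check that the cells stay viable. Strong suppression at a non-toxic dose is good evidence that release requires a metalloproteinase. It will not name the enzyme, but your question does not require that. Go ahead with BB-94 as designed.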